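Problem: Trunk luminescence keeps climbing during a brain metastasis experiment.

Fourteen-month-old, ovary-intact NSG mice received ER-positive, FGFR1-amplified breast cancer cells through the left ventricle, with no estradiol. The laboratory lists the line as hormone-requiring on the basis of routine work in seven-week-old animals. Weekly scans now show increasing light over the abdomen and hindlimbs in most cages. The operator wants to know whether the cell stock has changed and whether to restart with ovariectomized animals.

Likely cause: This is probably real metastasis permitted by the older host. A line that needs estradiol in young mice can grow in both body and brain without it in aged ones, with no change in the stock. Ovariectomy is unlikely to stop it.

Action:

1. Set humane endpoints for systemic burden now. Expect most or all animals to be affected, possibly before the brain readout.
2. Quantify head and trunk separately over time against a tumor-free mouse.
3. Identify involved organs ex vivo, and count parenchymal lesions blind in spaced brain sections.
4. Size the next cohort as affected survivors needed divided by (survival × incidence among survivors), using rates from aged mice. Allow several months and roughly one third age-related losses.
5. To check the explanation, inject the same stock into young ovariectomized mice with and without estradiol, and into aged mice with and without ovaries.

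Limits: Few lines have been examined, so pilot each one. Non-ovarian estrogen persists, so this growth does not establish complete estrogen independence.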